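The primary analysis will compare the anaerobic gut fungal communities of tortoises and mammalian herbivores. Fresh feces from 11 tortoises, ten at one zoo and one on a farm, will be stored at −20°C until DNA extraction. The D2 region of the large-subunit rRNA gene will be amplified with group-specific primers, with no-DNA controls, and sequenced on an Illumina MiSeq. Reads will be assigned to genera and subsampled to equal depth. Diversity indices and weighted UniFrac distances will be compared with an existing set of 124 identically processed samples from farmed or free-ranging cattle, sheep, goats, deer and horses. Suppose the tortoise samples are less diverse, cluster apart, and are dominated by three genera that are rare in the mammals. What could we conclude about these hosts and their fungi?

My first concern is that host and location largely coincide. Ten tortoises share a zoo, where common feed, soil and keepers could spread the same fungi and narrow their diversity. Could that explain the whole result? The setting would have to displace the usual mammalian genera and promote three that stay rare across 124 samples spanning five kinds of host, both farmed and free-ranging. Many of those mammals also live in confinement on supplied forage, so managed living alone is a poor explanation. Tortoises, meanwhile, offer a very different habitat, with cooler, variable body temperatures and slow passage of food. The horses help show whether hindgut fermentation alone matters. I think the zoo could readily influence richness and which genus dominates, but it is less likely to create the entire separation.

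I also ask whether handling could manufacture the contrast. Air and freezing kill these fungi, but their DNA remains amplifiable, and both groups receive the same storage and extraction. Group-specific primers could miss some divergent tortoise lineages, understating diversity, although they evidently amplify both the ordinary mammalian genera and these three. Reagents are an unlikely source of anaerobic gut fungi, and the no-DNA controls check for amplicon carryover. Subsampling mostly loses rare taxa, which have little influence on weighted UniFrac. None of this plausibly reverses the dominant genera.

I would conclude that these tortoises carry a distinct, less diverse community than the sampled mammals, with three genera that are most likely tortoise-associated. I'd look at the farm animal separately, since finding the same genera there would argue directly against a peculiarity of the zoo. Extending the diversity result to wild tortoises would need wild samples, and the comparison doesn't establish strict host specificity or coevolution, or separate host physiology from diet.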